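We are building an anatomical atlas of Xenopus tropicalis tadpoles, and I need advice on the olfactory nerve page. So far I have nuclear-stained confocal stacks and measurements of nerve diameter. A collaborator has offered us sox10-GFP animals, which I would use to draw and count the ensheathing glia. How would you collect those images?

Validate that reporter against vimentin before drawing anything. In larval X. laevis, sox10-GFP marks a few unidentified round cells, mostly at the nerve's edge, despite anti-GFP enhancement. Vimentin reveals the fusiform wrapping cells, about 300 per nerve. That picture comes from a single line, and experience differs among labs, so neither the pattern nor the number is assured in tropicalis.

1. Fill the axons by nasal electroporation of fluorescent dextran about three days before a one-hour fixation.
2. Start with the laevis conditions, incubating 300 µm horizontal slices in anti-vimentin at 1:250 for two nights at 4°C. Include anti-GFP and a nuclear dye.
3. Acquire full-thickness stacks and reslice them at anterior, middle, and posterior positions.
4. Record cell number, shape, and depth for each label, and see which one surrounds the filled axons.

If only vimentin outlines the bundles, draw putative ensheathing glia from that channel and list "sox10-GFP-positive cells" separately. Check any sleeve around the entire nerve with fibronectin, because it may consist of fibroblasts.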